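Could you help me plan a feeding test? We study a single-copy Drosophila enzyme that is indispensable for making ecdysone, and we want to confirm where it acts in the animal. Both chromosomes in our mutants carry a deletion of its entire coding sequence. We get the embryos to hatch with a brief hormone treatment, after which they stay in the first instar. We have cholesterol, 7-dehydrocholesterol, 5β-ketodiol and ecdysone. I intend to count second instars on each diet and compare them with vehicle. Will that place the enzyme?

Yes, that comparison suits your animals. A single molt becomes misleading when the pathway still works weakly, as it does after RNAi. Extra substrate can then yield enough hormone for one molt even when it enters above the affected step. Your larvae have no coding sequence for an indispensable enzyme, so there is no residual activity for extra substrate to exploit. A compound that produces molting should enter below the block.

1. Collect eggs over a few hours, and identify homozygotes with a marker such as the absence of a fluorescent balancer. A stray heterozygote would look like a rescued mutant.
2. Give all mutant embryos the same hatching treatment, so that the vehicle group accounts for any hormone carried over.
3. Divide the hatchlings among vehicle, your three precursors and ecdysone, keeping solvent and crowding equal. Prepare several independent vials per diet, and rear control siblings on the same foods to check that they tolerate them.
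4. Keep the vials at 25°C and inspect them daily through day 5. Identify instars by mouth hooks and anterior spiracles, and record the fraction of starting larvae that reach at least the second instar.
5. Confirm that ecdysone produces molting. If it does not, sort out dose and delivery before interpreting any failures.
6. Compare each precursor with vehicle, using vials as replicates. Place the enzyme between the last compound that fails and the first that works.

For example, if cholesterol fails while 7-dehydrocholesterol and everything after it work, the block lies in the conversion between those two sterols. If 5β-ketodiol is the first to work, the enzyme acts somewhere between 7-dehydrocholesterol and ketodiol, an interval containing several reactions. A degraded compound can also fail, so use fresh stocks. With those ordinary precautions, go ahead with your second-instar counts.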